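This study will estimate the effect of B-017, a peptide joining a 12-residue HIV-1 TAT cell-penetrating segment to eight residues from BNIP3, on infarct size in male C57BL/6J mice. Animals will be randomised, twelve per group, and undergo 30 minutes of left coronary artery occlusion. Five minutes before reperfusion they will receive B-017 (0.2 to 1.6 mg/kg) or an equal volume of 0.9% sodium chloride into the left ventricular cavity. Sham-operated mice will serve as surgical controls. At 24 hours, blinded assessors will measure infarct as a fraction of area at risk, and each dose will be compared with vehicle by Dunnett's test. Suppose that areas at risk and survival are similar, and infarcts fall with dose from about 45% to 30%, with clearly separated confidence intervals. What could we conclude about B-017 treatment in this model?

Consider what a threatened cardiomyocyte experiences. It has been ischaemic for 25 minutes when the peptide enters the circulation, and it receives little until the ligature is released. Blood then brings peptide just as calcium overload and oxidants threaten its mitochondria. A short peptide may be cleared quickly, but it is delivered in time for that window, and poor exposure would weaken protection. By 24 hours, dead and surviving tissue are readily distinguished.

The cell also encounters TAT, and cationic peptides can have biological effects of their own. Saline does not control for this. TAT would have to supply much of the 15-point reduction to overturn a claim about the BNIP3 residues, which this design cannot assess. However, TAT is part of B-017, so any contribution is still an effect of the treatment. The puncture and fluid load are shared with vehicle animals, and similar survival and areas at risk argue against selective losses or unequal occlusion.

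You could conclude that B-017, given just before reperfusion, dose-dependently reduces 24-hour infarct size in these male mice, from about 45% to 30% of the area at risk, a relative reduction of one third. A TAT-linked scrambled control is needed only if you go on to credit the BNIP3 sequence specifically.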